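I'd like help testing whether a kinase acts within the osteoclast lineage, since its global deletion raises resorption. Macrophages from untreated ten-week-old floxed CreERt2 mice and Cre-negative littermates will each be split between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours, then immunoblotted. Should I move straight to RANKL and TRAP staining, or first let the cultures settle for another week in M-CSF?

With any inducible knockout, I ask whether the groups led different lives before the assay, because earlier conditions can linger. Mice housed alone around the time they watch others learn fear later freeze less than group-housed observers, for unknown reasons.

In bone work, marrow taken after body-wide deletion can overproduce osteoclasts even when deletion in a dish has no detectable effect. Carry-over may be the entire explanation, so that result doesn't demonstrate an intrinsic role. But this requires precursors to have lived in an animal lacking the gene. Your donors are untreated, and each pair of cultures comes from one preparation.

Go straight to RANKL, as the extra week has no difference in history to remove. Read the intrinsic effect as usual, as treated minus vehicle, corrected by the same difference in Cre-negative cells.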